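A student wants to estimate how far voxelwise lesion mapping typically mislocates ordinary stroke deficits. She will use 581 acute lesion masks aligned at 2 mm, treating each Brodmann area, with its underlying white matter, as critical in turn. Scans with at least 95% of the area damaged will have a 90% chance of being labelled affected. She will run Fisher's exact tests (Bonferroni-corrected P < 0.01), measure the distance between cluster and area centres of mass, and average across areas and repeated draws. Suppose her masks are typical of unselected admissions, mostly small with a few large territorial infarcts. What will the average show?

The damage cutoff decides which patients enter the affected group. A moderate cutoff would admit varied partial lesions, but 95% requires near-total destruction of a Brodmann area and its white matter. These areas are often long or cross arterial boundaries, so small strokes will almost never qualify. Many areas will have no affected scans, and others only the same few territorial infarcts.

With roughly 100,000 tests, significance requires P below about one in ten million. One or two affected scans among 581 cannot reach that, so those areas yield no cluster and no distance. A handful can reach it, but the cluster will then reflect the broad territory those infarcts share, favouring voxels that small strokes spare. Different areas will produce nearly the same cluster. Repeating the 90% draw merely reuses those patients.

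The average will therefore cover only a selected subset of areas and mostly measure their distance from the centre of shared large infarcts. It will probably be large, roughly centimetres, and will not estimate the error for ordinary deficits, which often follow partial damage. She should first count qualifying scans per area, then use a range of lower cutoffs, such as 10–50%, or a graded damage–deficit relationship, and report areas without clusters separately.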